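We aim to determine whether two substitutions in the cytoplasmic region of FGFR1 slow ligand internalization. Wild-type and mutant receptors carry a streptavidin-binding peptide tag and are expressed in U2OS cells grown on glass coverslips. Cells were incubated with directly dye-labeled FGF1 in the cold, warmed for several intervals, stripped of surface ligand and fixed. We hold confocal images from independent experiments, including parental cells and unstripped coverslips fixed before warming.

The FGF1 images will be analyzed as collected. Replacing FGF1 with FGF2 is advisable when receptors are captured on streptavidin-agarose, where FGF1 can bind the support and inflate apparent recovery. Here the ligand is imaged in cells on glass, so that source of background is absent.

We will outline cells with identical settings across all lines, with genotype concealed, and measure integrated fluorescence per cell. The mean signal from matching parental cells will be subtracted to account for autofluorescence and uptake unrelated to the introduced receptor.

For each line and interval, the internalized fraction will be the corrected signal after stripping divided by the corrected surface signal before warming. This prevents a mutant with fewer surface receptors from being mistaken for one that internalizes slowly. Lines with starting signals near background will be reported without a ratio.

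We will estimate rates from the early, approximately linear part of each curve and compare mutants with wild type, treating independent experiments as replicates. A consistently shallower slope will indicate slower uptake.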